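A hasty reader would call a dark cell inactive when sorting mouse heart fibroblasts with a fluorescent activation reporter. Soon after a heart attack, however, most activated cells are still dark, probably because the reporter lags. They contaminate the negative fraction and shrink the differences measured.

Tracing developing cortical neurons invites a similar error. Small injections meant to label all cells projecting to lower brain regions miss the earliest-born ones, and assigning these to another class can invert the inferred birth order. In both cases, partial reach is mistaken for full reach.

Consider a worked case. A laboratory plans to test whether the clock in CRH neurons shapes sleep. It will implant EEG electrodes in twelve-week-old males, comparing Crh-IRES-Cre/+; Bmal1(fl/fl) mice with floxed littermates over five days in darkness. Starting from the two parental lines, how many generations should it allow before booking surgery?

Two generations yield that genotype, but Cre may overlook neurons just as the reporter and tracer do. Overlooked neurons would keep their clocks and could sustain normal sleep, so that a real contribution was rejected. Since sleep is measured in the whole animal, they cannot be sorted out afterwards.

The effect on sleep is uncertain, but a single Crh-IRES-Cre copy can preserve both paraventricular BMAL1 and corticosterone rhythms, presumably by incomplete recombination. Allow three generations. Cross the parental lines, backcross double heterozygotes to Bmal1(fl/fl), and intercross the Crh(Cre/+); Bmal1(fl/fl) offspring. A quarter of the pups will be Crh(Cre/Cre) knockouts. Raise Crh(Cre/Cre); Bmal1(+/+) controls alongside them to test for knock-in effects. Because experience with Cre dosage varies, co-stain CRH and BMAL1 in one-copy and two-copy mice before expanding the colony or booking surgery.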